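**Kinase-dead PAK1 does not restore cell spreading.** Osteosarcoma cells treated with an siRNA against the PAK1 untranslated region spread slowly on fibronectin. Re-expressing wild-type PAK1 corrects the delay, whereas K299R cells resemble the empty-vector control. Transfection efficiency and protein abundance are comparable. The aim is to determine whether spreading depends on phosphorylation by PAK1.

The usual response is to declare kinase activity essential, but this assumes that K299R changes nothing else. Even a familiar, well-expressed mutant can have altered conformation or binding, and PAK1 also acts as a scaffold. A second active-site substitution may reproduce the problem.

1. Block activation from another domain. Change one residue that directly contacts Cdc42 or Rac, sparing the overlapping autoinhibitory structure as far as possible.
2. Prepare a kinase-free fragment with the interaction region whole.
3. Express these beside wild type and K299R at matched levels after knockdown.
4. Measure basal and stimulated kinase activity. Substitutions in this region can activate PAK1, so exclude any that do.
5. Compare activity with spreading for each construct.

If any verified inactive construct restores spreading, catalysis is probably dispensable despite K299R. Look for residual activity and seek confirmation with the fragment in knockout cells. If none does, report that a catalytic requirement is supported but unproven. Attribute a failure to lost partner binding only after testing it by co-immunoprecipitation.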